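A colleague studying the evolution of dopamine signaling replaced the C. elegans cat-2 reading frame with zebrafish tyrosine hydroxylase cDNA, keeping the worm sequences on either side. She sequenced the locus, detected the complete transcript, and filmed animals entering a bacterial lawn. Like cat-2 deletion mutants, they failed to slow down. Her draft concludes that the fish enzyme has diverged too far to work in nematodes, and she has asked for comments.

The conclusion is premature. Her checks establish DNA and RNA, but say nothing about how much enzyme is made. A foreign cDNA flanked by the worm gene's promoter and 3′ UTR can mimic a deletion even though one copy would work in another layout.

Human PTEN at daf-18 behaves this way, and she should borrow the arrangement that lets it rescue. Keep the native promoter, then place GFP::T2A, the in-frame cDNA with its stop codon, and the unc-54 3′ UTR, leaving the selection cassette downstream. She should adopt all of it, because the UTR's separate contribution is unknown. The precedent is a single gene, and low protein is only a suspected cause.

She can check her own case by overexpressing the fish cDNA from an extrachromosomal array in the mutant's dopamine neurons. Restored slowing would point to the knock-in's expression design. She should then film the rebuilt strain, wild type and a matched null on the same day, accepting partial rescue if it clearly exceeds variation among plates.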